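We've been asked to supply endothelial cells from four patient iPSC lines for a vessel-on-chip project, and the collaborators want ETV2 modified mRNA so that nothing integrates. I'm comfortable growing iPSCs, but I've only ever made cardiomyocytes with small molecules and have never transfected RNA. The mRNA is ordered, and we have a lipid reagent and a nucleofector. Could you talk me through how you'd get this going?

I'd make mesoderm for two days, then nucleofect the ETV2 mRNA and plate into endothelial medium. The first half will feel like your cardiomyocyte protocol, and priming makes conversion more consistent across lines. Get one line working first, using these starting conditions.

- On day minus one, seed single cells on Matrigel at about 20,000 to 30,000 per cm² with 10 µM Y-27632.
- On days zero and one, feed with Advanced DMEM/F12 containing GlutaMAX, 60 µg/mL ascorbic acid and 6 µM CHIR99021.
- On day two, dissociate and nucleofect, starting with the manufacturer's human stem cell program. Compare 0.5, 1 and 2 µg mRNA per million cells. Plate on Matrigel at about 50,000 per cm² in the same base without CHIR, adding 50 ng/mL each of VEGF-A and FGF2, 10 ng/mL EGF, 10 µM SB431542 and overnight Y-27632.
- On day four or five, run flow for CD31 and CD144, hoping for 70 to 90% double positives. Then expand in EGM-2 with SB431542.

Keep the RNA in single-use aliquots at −80°C, thaw it on ice, and use RNase-free tips and tubes. Wash the cells well, add the RNA just before pulsing, and get them into warm medium promptly.

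Order GFP mRNA too, because it makes troubleshooting much easier. If fewer than about 80% of control cells are green the next day, work on delivery. If GFP is good but conversion is poor, stain for ETV2 about six hours after transfection, then titrate CHIR from 4 to 8 µM, which you may need to do for each line. If it stays poor, try plain DMEM/F12 with the same supplements after transfection, since Advanced DMEM/F12 contains insulin, which can lower ETV2 conversion in unprimed cells. Primed cells may differ, so check purity and survival in both bases.

If nucleofection kills too many cells, use the lipid, provided it is designed for mRNA. Try 0.5 to 1 µg per well of a six-well plate on two consecutive days. A stubborn line can be rescued with CD31 beads.

Freeze at passage one or two, and check a thawed vial for junctional VE-cadherin and vWF. Send your collaborators a pilot vial early, so they can test attachment under flow before you make all four banks.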